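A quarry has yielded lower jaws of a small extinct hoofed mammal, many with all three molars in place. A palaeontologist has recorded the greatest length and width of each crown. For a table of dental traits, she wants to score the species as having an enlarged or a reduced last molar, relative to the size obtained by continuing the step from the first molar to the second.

Equal steps imply M3 = 2M2 − M1, the inhibitory cascade prediction. A jaw's scaled departure is therefore D = (M3 − 2M2 + M1)/M1.

A crown grows in both length and width, however, so "size" needs defining. Let a and b be the lengths of the second and third molars divided by that of the first. Let p and q be the corresponding width ratios. Estimating area as length times width gives:

D(length) = b − 2a + 1

D(area) = bq − 2ap + 1

The second differs from the first by b(q − 1) − 2a(p − 1). A narrow last molar or a broad middle one pulls this term downward, and it can outweigh a positive D(length). The same tooth then scores as enlarged by length and reduced by area. Neither measure has been shown to be the right one, so a single score could merely record her choice.

She should compute both deviations on identical jaws, bootstrap a 95% interval for each mean, and enter two labelled directions. One shared score is justified only if both intervals lie on the same side of zero. How often reversal occurs across species is unknown, and this comparison checks for it in hers.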